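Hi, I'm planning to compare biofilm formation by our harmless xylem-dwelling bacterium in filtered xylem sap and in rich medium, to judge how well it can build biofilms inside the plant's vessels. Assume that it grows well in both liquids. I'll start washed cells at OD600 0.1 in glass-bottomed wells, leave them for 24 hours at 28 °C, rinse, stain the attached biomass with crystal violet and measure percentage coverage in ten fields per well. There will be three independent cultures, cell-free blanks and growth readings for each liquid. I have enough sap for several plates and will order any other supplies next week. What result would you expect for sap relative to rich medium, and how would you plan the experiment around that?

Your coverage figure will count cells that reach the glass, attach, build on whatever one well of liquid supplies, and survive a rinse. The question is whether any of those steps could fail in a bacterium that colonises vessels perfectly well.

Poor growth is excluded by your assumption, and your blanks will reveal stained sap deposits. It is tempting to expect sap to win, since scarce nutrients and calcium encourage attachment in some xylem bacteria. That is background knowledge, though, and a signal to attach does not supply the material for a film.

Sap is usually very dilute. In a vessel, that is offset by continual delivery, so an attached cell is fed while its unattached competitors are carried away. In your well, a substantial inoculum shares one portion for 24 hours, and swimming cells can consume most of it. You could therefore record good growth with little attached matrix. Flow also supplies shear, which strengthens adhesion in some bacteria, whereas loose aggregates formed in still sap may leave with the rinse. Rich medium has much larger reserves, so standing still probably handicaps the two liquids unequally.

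Before flow can feed a film, though, the cells must hold on, so what are they holding on to? In the plant it is a wall rich in cellulose, and any adhesins suited to that wall may find little to bind on glass. Using glass for both liquids does not cancel this. Rich medium supplies abundant organic material that can coat the surface and support matrix production, while dilute sap probably leaves cells more dependent on the surface itself. Pumping sap over bare glass would leave that gap in place.

I therefore expect sparse coverage in sap on glass, below that in rich medium despite good growth. Strains differ, but the risk is that this badly understates what yours can do in vessels.

Use next week's order for a wall-like coating. Carboxymethyl cellulose is a convenient choice, but it is soluble and needs anchoring, for example by coupling it to dopamine. Run coated and bare wells in both liquids with your three cultures, keeping the inoculum and timing unchanged. Include cell-free blanks for every combination, since positively charged crystal violet may bind the negatively charged coating. Base your judgement on sap in the coated wells, describing it as capacity under static conditions. Flow can wait until you have a surface that the cells attach to.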